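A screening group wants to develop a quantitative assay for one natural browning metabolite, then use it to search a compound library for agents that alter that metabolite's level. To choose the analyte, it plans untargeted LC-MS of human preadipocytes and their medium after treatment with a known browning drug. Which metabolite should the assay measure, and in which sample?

The assay is only useful if its analyte is active, so begin with what the profiles represent. For a cellular amount C,

dC/dt = synthesis + uptake − consumption − outflow.

C falls whenever losses exceed gains, even if synthesis rises. Its direction therefore cannot reveal flux. Any outflow, whether secretion or leakage, is diluted into the medium, and software then deletes peaks below its intensity threshold.

An active compound can thus fail both an "increased in cells" filter and a "listed in medium" filter. In human preadipocytes, a metabolite can indeed fall inside, rise faintly outside, and cause browning when added.

Selection needs a different criterion. Include a related drug confirmed not to brown, control the false discovery rate, and remove medium background. Prioritize changes of either sign produced only by the active drug (Tukey test, p < 0.05), and inspect their raw medium traces below the threshold. Titrate these candidates first against vehicle and a positive control, measuring viability.

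Build the assay around a candidate that browns viable cells, and quantify it in both cells and medium.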